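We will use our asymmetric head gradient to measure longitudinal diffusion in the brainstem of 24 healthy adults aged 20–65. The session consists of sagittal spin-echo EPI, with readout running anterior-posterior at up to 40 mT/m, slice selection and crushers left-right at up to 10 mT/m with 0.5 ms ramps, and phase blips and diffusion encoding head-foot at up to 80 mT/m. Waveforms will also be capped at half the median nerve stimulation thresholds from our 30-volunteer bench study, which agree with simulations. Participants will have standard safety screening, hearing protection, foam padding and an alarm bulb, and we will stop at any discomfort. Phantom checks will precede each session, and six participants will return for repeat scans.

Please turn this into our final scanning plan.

Nerve stimulation looks adequately covered. If individual thresholds vary by about 20%, half the median lies some two and a half standard deviations below it, so occasional sensation is possible and the stopping rule handles it. The left-right axis slews at only 20 T/m/s and should contribute little. The stronger axes are constrained by measured thresholds, and I see no reason to lower their limits.

The asymmetric coil does produce extra concomitant fields. Those from matched diffusion lobes should cancel across the refocusing pulse, but those from the readout accumulate. Assuming 3 T and a coil offset near 12 cm, a 40 mT/m readout adds roughly 0.06 mT/m head-foot, perhaps a third of the time-averaged phase blips. Such systems normally compensate for this, and a failure would distort the planned phantom images obviously. Gradient nonlinearity should be modest with the brainstem near isocentre, and largely common to all participants.

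What the phantom cannot reveal is pulsation. The brainstem moves head-foot at around 1 to 2 mm/s in systole, along the very direction being encoded. For a b-value near 1,000 s/mm², each millimetre per second produces about five radians of phase. A velocity spread of only 0.3 mm/s within a voxel could then remove about 10% of the signal, inflating longitudinal diffusivity by perhaps 5 to 10%. These figures are approximate, but they rival plausible differences between healthy adults, and pulsatility may itself vary with age. Foam cannot restrain this internal motion, and repeat scans could reproduce the bias quite faithfully.

I would keep the proposed gradients, safety measures, phantom checks and six repeat visits, and add cardiac triggering. Acquire both diffusion-weighted and unweighted images in diastole, starting about 200 ms after the finger pulse peak and finishing before the next systole, with each slice repeated after a fixed number of beats. Allow roughly twice the ungated diffusion scan time.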